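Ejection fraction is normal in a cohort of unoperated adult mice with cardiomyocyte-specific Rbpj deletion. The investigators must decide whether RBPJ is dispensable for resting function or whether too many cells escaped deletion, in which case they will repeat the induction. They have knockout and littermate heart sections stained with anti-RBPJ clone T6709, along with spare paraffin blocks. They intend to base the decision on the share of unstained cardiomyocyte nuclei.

The decision depends on how a nucleus comes to be unstained. Let d be the fraction that has lost RBPJ, and let s be the probability that a nucleus containing RBPJ stains. With negligible background and equal s in both genotypes, the positive fractions are C = s in controls and K = s(1 − d) in knockouts. Hence d = 1 − K/C.

The unstained share, 1 − K, approximates d reliably only when s is near one. T6709 staining follows Notch activation, so in resting myocardium s approaches zero despite the protein being there. Even failed deletion then looks complete, and K/C is mostly noise. RBPJ could be declared dispensable without ever having been removed.

Raise s by restaining with a total-RBPJ antibody such as rabbit monoclonal D10A4, starting at 1:300 after pH 9 heat retrieval. Require positive control cardiomyocytes and positive knockout non-myocytes, then calculate d before interpreting cardiac function.

Laboratories disagree about this clone difference, so measure C with both antibodies on neighboring sections.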